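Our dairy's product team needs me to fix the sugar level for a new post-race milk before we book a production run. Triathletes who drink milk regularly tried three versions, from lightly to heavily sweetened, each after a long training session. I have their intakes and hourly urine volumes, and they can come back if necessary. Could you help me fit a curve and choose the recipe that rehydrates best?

The natural first move is to fit intake minus urine against sugar level, but that may reward poor absorption. After hard exercise, concentrated milk can increase stool water even in habitual drinkers, cancelling or reversing the urine benefit. Evidence is limited, so test each recipe.

Bring the athletes back and weigh all stools for at least four hours. Fit water consumed minus urine, stool water, sweat and respiratory losses within athletes, taking stool water as 75–90% of stool mass. If the best recipe changes across that range, leave the choice open.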